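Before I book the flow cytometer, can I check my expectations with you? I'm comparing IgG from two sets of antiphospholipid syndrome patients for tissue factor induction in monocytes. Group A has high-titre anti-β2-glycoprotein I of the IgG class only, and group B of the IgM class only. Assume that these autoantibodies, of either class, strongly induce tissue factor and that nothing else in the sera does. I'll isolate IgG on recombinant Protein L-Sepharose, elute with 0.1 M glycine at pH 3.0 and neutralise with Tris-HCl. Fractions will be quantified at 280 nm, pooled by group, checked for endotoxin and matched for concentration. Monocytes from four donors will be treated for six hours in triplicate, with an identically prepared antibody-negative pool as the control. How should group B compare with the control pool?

Your expectation depends on what the resin selects. Standard IgG purification relies on a ligand that recognises the gamma heavy chain's Fc region, as Protein G does. Protein L instead binds the variable region of most kappa light chains, whatever heavy chain they accompany. That gives clean IgG from a source containing only IgG, such as a monoclonal supernatant, but human serum also contains kappa-bearing IgM and IgA. Roughly half or more of each class can bind, and neither absorbance at 280 nm nor concentration matching will reveal the mixture.

Could too little IgM come through to matter? It makes up roughly a tenth of serum immunoglobulin, and should remain a broadly similar share of your eluate. The autoantibody would have to be almost entirely lambda or a non-binding kappa subtype to escape, which is unlikely across a pool of patients. Given high titres and strong activity, you should recover plenty.

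Could the acid destroy it? IgM is less tolerant of low pH than IgG, and you may lose some to precipitation, but brief exposure to pH 3.0 with prompt neutralisation usually leaves substantial binding activity. Nearly all would have to be lost to bring group B down to baseline.

So expect group B to induce tissue factor clearly above the control pool, possibly approaching group A, because your "IgG" will contain its anti-β2-glycoprotein I IgM. The negative pool will carry IgM too, but without that specificity, so it won't expose the problem. Before booking, switch to Protein G and check the eluates for total and anti-β2-glycoprotein I IgM by ELISA, removing any residue with anti-µ resin or size exclusion. Protein A is a poorer substitute because it also captures some VH3-bearing IgM and misses most IgG3. With properly purified IgG, group B should match the control while group A stays positive.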